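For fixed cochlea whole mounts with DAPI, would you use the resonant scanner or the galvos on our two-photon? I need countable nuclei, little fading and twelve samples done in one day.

I would use the galvos. Counting DAPI nuclei needs just one decent stack per region, and twelve samples fit comfortably into a day if you image selected apical, middle and basal regions. Resonant scanning usually needs averaging to reach the same quality, which uses up much of its speed advantage. At the same power and total exposure, I wouldn't count on it fading less.

Start at 750 nm with a 20x to 25x objective of NA around 1.0, matched to your mountant. Use 1024 by 1024 pixels at 0.3 to 0.4 µm, 1 to 2 µs dwell, no averaging and 1 to 1.5 µm steps. Begin around 3 to 5 mW at the objective and increase until neighbouring nuclei separate clearly, ramping with depth if needed. A 60 µm stack takes about one to three minutes, so three regions from twelve samples need under two hours of scanning. Mounting and finding the regions will probably take longer.

The resonant scanner is the better choice if you need to tile the whole spiral and the galvo timing won't fit, particularly if the signal is bright enough for only two to four averages. It is also handy for navigating at low power. Allow about 30 minutes per sample in total, and time the first one before committing.

On that first sample, repeat one stack and run your actual counting method on both. If the counts agree and intensity falls by less than about 10%, keep those settings. If it fades more, reduce power and cut previewing. If nuclei merge axially, use finer steps and adjust the correction collar before adding power.

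Mount the day before in antifade, with spacers so the organ of Corti isn't crushed. Set the z limits for each region, because the tissue rarely lies flat and it is easy to miss a row of outer hair cell nuclei.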